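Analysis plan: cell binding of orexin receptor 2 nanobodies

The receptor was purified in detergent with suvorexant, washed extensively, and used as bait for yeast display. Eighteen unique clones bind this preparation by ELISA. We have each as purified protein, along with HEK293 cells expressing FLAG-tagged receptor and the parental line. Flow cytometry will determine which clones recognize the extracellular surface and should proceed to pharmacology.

Every clone will be stained both with and without suvorexant itself before any is rejected. A nanobody can need a drug in the pocket even when its bait was nominally empty, so vehicle alone could make an extracellular binder look intracellular. Additional wells will contain orexin A and two other antagonists differing in size and substituents, since the required partner is sometimes a compound absent from purification.

Cells will receive 10 µM ligand for 30 minutes at 4°C, then an equal volume of nanobody, giving 250 nM, for one hour. Ligand will stay at 5 µM through washing, secondary staining, and acquisition. We will raise it if occupancy, L/(L + Kd) at ligand concentration L, falls short of about 99%.

A hit is a signal in FLAG-positive cells at least fivefold above parental cells given the same ligand. Hits will be reported as ligand-independent, ligand-blocked, or ligand-dependent, with dependence confirmed by titration with and without drug. Clones negative throughout will remain unassigned pending staining of permeabilized cells.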